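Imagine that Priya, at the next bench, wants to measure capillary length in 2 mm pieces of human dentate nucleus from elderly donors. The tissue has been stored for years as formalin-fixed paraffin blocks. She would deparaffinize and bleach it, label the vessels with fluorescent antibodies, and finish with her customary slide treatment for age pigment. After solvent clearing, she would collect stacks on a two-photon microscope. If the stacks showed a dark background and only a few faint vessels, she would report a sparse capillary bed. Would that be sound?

Most people would first turn up the laser or add antibody, but look instead at that finishing treatment, which is commonly copper sulfate. In thick archival human tissue prepared for solvent clearing, copper applied after immunolabeling suppresses the specific signal. Her faint vessels therefore would not establish a sparse bed. The effect is known from light-sheet imaging, but the treatment precedes any microscopy, so expect it with two-photon imaging too.

Given before the antibodies, copper largely removes the autofluorescence and preserves the signal. After bleaching and washing, Priya should shake the pieces for three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, in darkness at room temperature. Two one-hour PBS washes and an overnight wash should follow before staining begins.

Because results differ between labs, she should image matched spares given copper first, last or not at all, holding the settings constant. The copper-first piece should show the clearest vessels. When it does, she should prepare new pieces that way and measure capillary length in those.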